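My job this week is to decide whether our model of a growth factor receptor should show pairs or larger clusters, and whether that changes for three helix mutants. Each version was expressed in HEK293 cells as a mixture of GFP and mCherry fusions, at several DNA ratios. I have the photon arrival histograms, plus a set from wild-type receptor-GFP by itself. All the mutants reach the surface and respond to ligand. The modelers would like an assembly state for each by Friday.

Most people would start by dividing every decay by the wild-type GFP decay. That assumes the mutants share its unquenched lifetime. A distant substitution can shift that lifetime by as much as FRET does, with trafficking and signaling intact, and the fit would absorb the mismatch into its transfer terms. Nobody knows how often this happens, so I need new measurements before assigning anything.

1. In each session, I will transfect all four versions both as donor alone and as donor plus matching acceptor, and include a non-interacting membrane control.

2. I will compare donor-only lifetimes in the same compartment at identical settings. Any difference beyond replicate scatter calls for verifying the construct and recording its emission spectrum. If the spectrum has moved, I must revisit crosstalk, detection corrections and the Förster radius.

3. Using amplitude-weighted lifetimes, I will calculate E = 1 − τDA/τD, where both the paired value τDA and the donor-only value τD belong to the same version.

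4. I will span donor-to-acceptor ratios from 1:1 to 1:40, measure actual expression, and keep surface density low.

5. I will pool membrane photons, since per-cell averages cannot resolve assembly state, and divide each normalized paired decay by its own donor-only decay: ε(t) = fDA(t)/fD(t). I will fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), accounting for the instrument response and adding components only when residuals demand them. Each xᵢ is a donor fraction with transfer rate kᵢ, and the plateau represents donors without detectable FRET.

6. I will plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. A roughly flat efficiency with a growing active fraction fits dimers. A rising efficiency suggests larger assemblies, provided crowding is excluded.

The modelers should hear that a mutant with less FRET may still dimerize, and that exact stoichiometry depends on the model. I will also request co-immunoprecipitation as an independent check of association.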